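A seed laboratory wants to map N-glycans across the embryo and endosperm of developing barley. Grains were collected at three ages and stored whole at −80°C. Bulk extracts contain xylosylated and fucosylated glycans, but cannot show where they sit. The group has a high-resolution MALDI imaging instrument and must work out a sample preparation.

Each pixel records glycans freed by a sprayed enzyme. Roughly, then, signal is proportional to glycoprotein retained × fraction accessible × fraction cleaved. Any factor near zero blanks the image.

Retention requires proteins to survive washing. Simply cryosectioning the grains leaves them without crosslinks, so they may wash away. It follows that you should fix whole grains in 10% formalin for 24 hours, embed in paraffin and cut 7 µm sections. This choice matters most, and earlier freezing does not prevent it.

Access requires opening the fixed tissue. Therefore dewax, rehydrate and steam in citraconic buffer near pH 3 for 30 minutes.

Cleavage of core α1,3-fucosylated plant glycans calls for PNGase H+, whose optimum is near pH 2.6. The customary water exchange would remove the acid, so move slides directly to a desiccator. Spray enzyme at about 100 U/mL, incubate humid for two hours at 37°C, apply CHCA and image.

The explanation for frozen-section failure is untested, support comes from nodules, and findings differ between laboratories. Check a barley section for on-tissue glycans before processing the series.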